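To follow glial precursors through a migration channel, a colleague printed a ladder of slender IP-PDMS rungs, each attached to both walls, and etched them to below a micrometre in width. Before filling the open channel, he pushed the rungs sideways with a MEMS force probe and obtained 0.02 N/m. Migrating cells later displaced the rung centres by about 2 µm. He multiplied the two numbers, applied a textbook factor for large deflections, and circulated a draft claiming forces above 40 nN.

The draft needs a new calibration, because the probe measured dry rungs and the cells pulled wet ones. Simply submerging slender IP-PDMS can remove about five sixths of its stiffness, whichever instrument measures it. Incubator temperature and two days of culture contribute little more.

The textbook factor should also go. It describes a beam that starts without tension, yet wet beams of this kind can be three to eight times stiffer than such models allow. Tension from shrinkage is a plausible, unproven reason. Where tension dominates, the factor exaggerates stiffening. Switching entirely to a modulus-based stiffness would instead risk understating the force.

I recommend the following repair.

1. Fill a cell-free channel from the same batch with medium. Use a probe that works submerged and resolves forces below a nanonewton, or use a liquid-compatible AFM.
2. Let the probe settle and zero it at working depth. Record an approach without contact, so that meniscus forces and drift can be subtracted.
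3. Push slowly against a rigid surface and call the force-versus-travel slope m_r.
4. Push a rung at its centre, in the direction the cells pull, and call that slope m_b. Remove the instrument's compliance using 1/k = 1/m_b − 1/m_r.
5. Continue to at least 2 µm of rung displacement. If the response bends, convert displacements with the measured curve.
6. Repeat at 37°C over the length of the assay to confirm stability.
7. Select live frames in which a single cell loads a rung that later springs back. Use F = kδ for central loads, and calibrate separately for contacts near the stiffer ends.

Meanwhile, dropping the multiplier and dividing 40 nN by six suggests about 7 nN. He should label this provisional, as the ratio comes from one geometry and etching process, and his ladder may differ.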